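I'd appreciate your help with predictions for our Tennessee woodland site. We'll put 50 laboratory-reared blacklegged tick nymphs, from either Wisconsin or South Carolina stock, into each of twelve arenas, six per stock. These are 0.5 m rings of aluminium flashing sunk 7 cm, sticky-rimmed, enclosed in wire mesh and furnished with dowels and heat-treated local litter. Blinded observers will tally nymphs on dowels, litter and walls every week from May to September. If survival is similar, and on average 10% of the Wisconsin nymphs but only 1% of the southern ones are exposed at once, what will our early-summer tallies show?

Starting with the arithmetic, I get five exposed nymphs in each Wisconsin arena and half a nymph in each southern one while most are still alive.

Could wild ticks blur that? Just one extra nymph visible in every arena would cut the ratio from tenfold to fourfold, so the southern count is sensitive. But each ring covers only about 0.2 square metres, heating kills ticks in the litter, and sunken flashing, sticky rims and mesh block both walkers and hosts. Exposed wild blacklegged nymphs are also scarce in Tennessee, and lone star nymphs can be told apart. Sustained contamination at that level seems very unlikely.

I also expect observers to miss some nymphs, particularly against litter. That would lower both tallies, but erasing a tenfold gap would need southern nymphs to be far easier to see, and counting the same three surfaces for both stocks gives no reason for that.

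I would expect early-summer tallies of about five nymphs per Wisconsin arena and usually zero or one per southern arena, or roughly 30 against 3 per visit across the six arenas of each stock. Missed ticks and deaths will bring both somewhat lower, and weather will move individual visits, but the pooled difference should be about tenfold.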